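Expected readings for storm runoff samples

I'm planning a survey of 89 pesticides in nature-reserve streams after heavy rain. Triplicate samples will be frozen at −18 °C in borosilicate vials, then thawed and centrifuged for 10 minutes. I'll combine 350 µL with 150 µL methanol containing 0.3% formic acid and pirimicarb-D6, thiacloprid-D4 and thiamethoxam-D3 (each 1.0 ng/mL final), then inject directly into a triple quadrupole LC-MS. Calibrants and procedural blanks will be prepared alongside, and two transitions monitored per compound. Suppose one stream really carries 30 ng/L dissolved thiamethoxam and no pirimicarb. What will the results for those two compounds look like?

Mixing 350 µL of sample into 500 µL gives 21 ng/L thiamethoxam in the vial, alongside 1,000 ng/L of each labelled standard. A sensitive triple quadrupole can measure this, and identically prepared calibrants account for the dilution.

One concern is that the standards could contribute unlabelled signal. A 0.1% native impurity would add only about 1.4 ng/L in stream terms, and matching the thiamethoxam signal would take about 2%. That is unlikely for good standards, particularly a D6 compound, and blanks containing them would reveal it. Their carbon-bound methyl labels will not exchange appreciably in this dilute acid.

Runoff could also suppress ionization, but thiamethoxam-D3 nearly coelutes with its analyte and corrects the ratio. Losses before spiking would go uncorrected, although polar thiamethoxam should stay dissolved and survive freezing, with little sticking to glass or sediment.

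Thiamethoxam should therefore read close to 30 ng/L, roughly within 20%, with both transitions at the correct retention time and ratio, provided the quantification limit is below that level. Pirimicarb should be reported as not detected, with a normal D6 peak and native channels indistinguishable from the blanks.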